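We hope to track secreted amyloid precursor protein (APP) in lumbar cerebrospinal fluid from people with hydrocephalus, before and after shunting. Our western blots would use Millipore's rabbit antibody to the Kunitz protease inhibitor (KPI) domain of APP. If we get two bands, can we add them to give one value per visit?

A quick sum risks counting another protein as secreted APP. In human frontal cortex detergent extracts, this antibody shows an unidentified 100 kDa band beneath the 120 kDa APP band. Human cerebrospinal fluid shows a similarly sized extra band, though it may not be the same protein.

First blot two samples with anti-KPI and, in separately probed neighboring lanes, IBL antibodies to cleaved APP (sAPPα and sAPPβ). Anti-KPI alone cannot establish secretion, since full-length APP can share the domain. Call signal aligning with either IBL upper band pooled APP-KPI, and track any other band separately.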